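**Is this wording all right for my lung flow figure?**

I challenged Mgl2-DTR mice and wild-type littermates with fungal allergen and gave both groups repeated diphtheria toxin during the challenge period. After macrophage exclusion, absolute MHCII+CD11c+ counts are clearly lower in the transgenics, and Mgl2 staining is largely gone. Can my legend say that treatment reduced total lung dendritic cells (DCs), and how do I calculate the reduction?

Your driver is Mgl2, and that makes the difference. Totals can mislead during repeated CD11c-directed depletion in inflamed lung, when extra CD64+ inflammatory DCs may hide the disappearance of conventional subsets. Mgl2-directed depletion can lower the total during fungal allergy, and your counts show that it did, with the loss of Mgl2 staining in agreement.

So yes, keep your wording. Calculate the percentage reduction as 100 × [1 − (mean Mgl2-DTR count / mean wild-type count)], show individual mice, and state that both groups received allergen and toxin.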